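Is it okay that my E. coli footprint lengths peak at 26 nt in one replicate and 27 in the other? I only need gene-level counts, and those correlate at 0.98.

Yes, that's fine. E. coli footprints have a broad length distribution, and a one nucleotide shift in the peak commonly comes from small differences in digestion or gel cutting. With a correlation of 0.98, there is no reason to repeat anything for gene-level counts.

Use the same generous length window for both replicates, such as 15 to 40 nt, so that filtering doesn't favour either one. Count over the same coding regions, leaving out the first and last five or so codons to limit initiation and termination peaks, and carry on with your analysis.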